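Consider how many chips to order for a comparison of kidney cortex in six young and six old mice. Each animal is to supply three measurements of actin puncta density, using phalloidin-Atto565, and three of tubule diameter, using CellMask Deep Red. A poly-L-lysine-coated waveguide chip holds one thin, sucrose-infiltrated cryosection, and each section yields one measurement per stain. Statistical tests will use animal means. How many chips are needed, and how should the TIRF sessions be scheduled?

Pseudoreplication is the familiar danger, but testing animal means avoids it.

The obvious total, 36 chips, assumes that two stains can occupy one section without affecting each other's readout. That assumption can fail even with individually reliable labels, and in surface imaging a little deposited material makes a large impression. Replication is no defence, because a bias repeated on every chip survives averaging. Here the deposits would be counted as puncta, giving densities that look precise but are too high, and an unreliable estimate of the effect of age.

On waveguide chips, phalloidin and CellMask together generate dense bright spots that phalloidin alone does not. Atto565 and Atto647N conjugates are both affected, so a change of fluorophore will not save chips. Neither the mechanism nor the size of the bias is known, and there is no correction factor to apply.

The order should therefore be for 72 chips, plus spares. Cut three pairs of adjacent sections per mouse, and stain one of each pair with phalloidin at about 1:100 and the other with CellMask at 1:2,000, for 15 minutes, never sharing liquid. Schedule extra microscope time for the 36 membrane chips, since the dye binds the chip itself. Each needs illuminating through the waveguide until its off-tissue background flattens, and only then should its tubules be recorded.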